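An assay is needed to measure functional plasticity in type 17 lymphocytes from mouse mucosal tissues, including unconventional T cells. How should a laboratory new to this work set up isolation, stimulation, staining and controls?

Start with a four-hour restimulation and flow cytometry for IL-17A, IFN-γ, RORγt and Tbet, alongside a cytokine-primed arm to reveal inducible plasticity. Establish it on spleen and one mucosal tissue before using experimental mice.

For intestine, remove fat and Peyer's patches, then strip the epithelium with two 15-minute washes at 37°C in calcium-free HBSS containing 2 to 5 mM EDTA and 1 mM DTT. Rinse well, mince, and digest for about 30 minutes with 0.5 to 1 mg/ml collagenase VIII or D and 50 µg/ml DNase I. Lung needs no stripping. Aim for 80% viability, and use a 40/80% Percoll gradient only if debris justifies the cell loss.

Stimulate about a million cells per well with 50 ng/ml PMA, 500 ng/ml ionomycin and 5 µg/ml brefeldin A. Prime parallel wells overnight with IL-1β plus IL-23, or IL-12 plus IL-18, at 10 ng/ml each, before the same restimulation. These usually favour IL-17 and IFN-γ respectively, but read both cytokines in each. PMA/ionomycin alone can underestimate IFN-γ potential in unconventional cells.

For IFN-γ from small intestinal RORγt+ γδ cells, prime with 40 ng/ml IL-23 for three hours without transport inhibitor, then add PMA (50 ng/ml), ionomycin (750 ng/ml) and monensin (GolgiStop, 1 µl/ml) for 3.5 hours. Priming with IL-12 alone reveals fewer IL-17A/IFN-γ double producers. This may not hold for other subsets or tissues, so compare the two in paired wells.

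Use a fixable viability dye and Fc block, then stain CD45, CD3, TCRβ, TCRγδ, CD4 and CD44. Add MR1 and CD1d tetramers for MAIT and iNKT cells, or lineage markers, CD90 and CD127 for ILC3s. Fix with a transcription factor kit and keep intracellular antibodies in permeabilisation buffer. If cytokine or reporter signals suffer, briefly prefix in 2% formaldehyde.

Every run needs unstimulated wells, stimulated spleen, single stains, and fluorescence-minus-one controls for Tbet and IFN-γ. Digest some spleen once to reveal enzyme damage, and match mice for age, sex and housing, since microbiota strongly affect these cells. Report single and double producers within each RORγt+ subset for each stimulus, aiming for at least several hundred events per subset.

Coexpression suggests plasticity but misses fully converted cells. To capture those, use Il17a-Cre with a Rosa26 fluorescent reporter. Alternatively, sort type 17 cells and culture them for three to five days with IL-12 or IL-23 to test conversion directly.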